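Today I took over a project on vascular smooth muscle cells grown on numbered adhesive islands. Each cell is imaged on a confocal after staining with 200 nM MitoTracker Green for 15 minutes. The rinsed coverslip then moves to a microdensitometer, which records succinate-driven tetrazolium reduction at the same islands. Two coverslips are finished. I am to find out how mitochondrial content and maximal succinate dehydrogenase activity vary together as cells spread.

My first move is to replace the dye with matrix-targeted GFP. Changing instruments does not give me a fresh cell, and MitoTracker Green can leave enzyme activity depressed after rinsing, even when an artificial carrier bypasses the respiratory chain. I cannot assume that the loss is equal across island sizes and cancels out.

I will give new cultures CellLight Mitochondria-GFP for 24 hours at 37 °C, wash them and measure mitochondrial volume over cell volume in evenly expressing cells. At the densitometer, I will take the linear optical density slope at 570 nm, remove the succinate-free slope and divide by 26,478 M⁻¹ cm⁻¹ times that instrument's path length in centimetres.

GFP seems to leave activity alone, but what little is known comes from airway muscle. I will therefore compare 20–30 labelled, imaged cells with as many unlabelled cells on matching islands. Those controls will also show how far the finished coverslips read low, which no standard factor can tell me. Their volumes stay out of the new dataset too, because GFP tends to report more mitochondrial volume than dye.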